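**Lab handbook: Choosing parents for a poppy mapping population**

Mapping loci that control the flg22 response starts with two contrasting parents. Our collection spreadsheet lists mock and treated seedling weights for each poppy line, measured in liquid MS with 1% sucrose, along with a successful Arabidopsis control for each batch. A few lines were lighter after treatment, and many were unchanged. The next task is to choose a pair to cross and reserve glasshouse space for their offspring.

1. **Retest candidates without sucrose before crossing.** Picking the spreadsheet's extremes could waste generations, because 1% sucrose can make responsive poppies pass for nonresponders. Arabidopsis responds anyway, so the batch controls would give no warning.

2. **Include the original medium for comparison.** Give each candidate water or 5 µM flg22 at 0% and 1% sucrose, with MS strength and medium replacement matched. The case against sugar is still thin, and this checks it in our lines.

3. **Measure each line against its own mock.** After five to seven days, weigh at least eight seedlings per group and compute 100 × (1 − average treated weight / average mock weight) per medium and run. Repeat independently, since a normal response is only about 25%.

4. **Cross only lines whose contrast persists without sugar.** A contrast that disappears is medium-dependent and is poor evidence of differing flg22 perception. Score the offspring without sucrose too.

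5. **Check the supposedly insensitive parent with luminol on leaf discs.** A flg22-induced reactive oxygen burst means that it still detects the peptide, which changes what the cross would map.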